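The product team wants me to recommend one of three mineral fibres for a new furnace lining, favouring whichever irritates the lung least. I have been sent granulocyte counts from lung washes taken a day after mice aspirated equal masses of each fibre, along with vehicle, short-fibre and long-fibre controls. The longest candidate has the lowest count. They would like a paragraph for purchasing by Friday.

My recommendation hangs on what that low count means. A wash collects only loose cells from airspaces it can enter. Long fibres can thicken and congest the tissue, which may hold cells back, so the worst candidate could come out looking best.

I need sections from lungs that were never washed, at the same dose and time. If none exist, I'll request extra mice for every group, controls included. We'll instil 10% formalin, cut every lobe at 4 μm because lesions are patchy, and stain with haematoxylin and eosin. Someone will score coded slides on a preset scale for infiltrates, early granulomas and interstitial thickening.

If scores and counts agree, purchasing gets that order. If the long candidate has severe lesions, I'll show both results and call its position unresolved. It earns the description "weakly inflammatory" only if both are low.

I can't adjust the counts instead, since evidence for this bias is slim and its size unknown. Friday's paragraph will say that the choice awaits histology, and that one-day results cannot establish long-term safety.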